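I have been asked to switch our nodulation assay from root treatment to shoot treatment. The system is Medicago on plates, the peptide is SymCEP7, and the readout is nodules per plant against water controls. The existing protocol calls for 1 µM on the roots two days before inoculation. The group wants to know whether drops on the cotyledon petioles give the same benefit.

Most people would keep 1 µM and simply move the drop. I should expect that to reduce and delay nodulation, probably because bypassing the root barrier delivers far more peptide to the shoot receptor. Petioles need 10 pM to 10 nM, and even 100 nM gives no detectable benefit. I will compare tenfold steps from 1 pM to 1 µM individually with water, using 10 nM as my positive control. Roots need their 48-hour lead, but shoot dosing can begin at inoculation. Limited evidence suggests the next day is too late.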